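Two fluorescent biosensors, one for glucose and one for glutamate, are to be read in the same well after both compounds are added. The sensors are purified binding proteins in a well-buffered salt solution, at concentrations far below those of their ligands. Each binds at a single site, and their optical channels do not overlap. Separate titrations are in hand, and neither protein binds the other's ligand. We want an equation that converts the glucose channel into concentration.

In living cells, a second substrate can amplify a sensor's response by changing precursor uptake or metabolism. These wells hold purified proteins and directly added ligands, so the signal follows from binding alone.

At glucose concentration L, equilibrium gives the bound fraction θ = L/(K + L), where K is the dissociation constant. Free and bound proteins contribute proportionally, so F = F_min + θ(F_max − F_min). Rearranging gives L = K(F − F_min)/(F_max − F).

Glutamate enters nowhere. Fit the constants to the glucose titration and apply them to mixtures below saturation.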